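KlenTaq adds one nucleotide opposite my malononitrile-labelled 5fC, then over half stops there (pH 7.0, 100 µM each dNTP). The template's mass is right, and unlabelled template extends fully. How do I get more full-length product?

Lower dATP and raise dGTP first. At pH 7.0, KlenTaq inserts both A and G opposite the adduct, with a slight preference for A, and the strands ending in A are probably the ones stalling. Try 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. That mix suits the related Thermo Sequenase, so you may need to titrate the ratio. Skip this if you need a C-to-T readout, where A insertion is the signal.

If that isn't enough, I'd work through these in order:

- Raise all four dNTPs fivefold at the same ratio to help extension, with about 2 mM extra MgCl2 to cover what the nucleotides bind.
- Raise the pH to between 8.3 and 8.8, where KlenTaq is more active, though G may compete less well. If your pairing needs pH 7.0, use MOPS adjusted at reaction temperature, because Tris drops about one unit by 60 °C.
- Use three to five times more enzyme, and compare 50 °C with 60 °C, since cooler conditions can stabilise a weak primer end.
- Add 0.25 to 0.5 mM MnCl2, accepting some loss of fidelity.

The quickest test is to compare your current conditions with the new mix, higher pH and both, sampling at 5, 30 and 120 minutes. If the stalled band keeps shrinking, just incubate longer. If it plateaus, you may have a poorly extended pair, so offer each dNTP singly to see what goes in, or check the stalled product's mass for an added A.

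As a fallback, let KlenTaq do the insertion, then chase with a more tolerant polymerase such as Dpo4. Avoid proofreading enzymes, which can remove the inserted base.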